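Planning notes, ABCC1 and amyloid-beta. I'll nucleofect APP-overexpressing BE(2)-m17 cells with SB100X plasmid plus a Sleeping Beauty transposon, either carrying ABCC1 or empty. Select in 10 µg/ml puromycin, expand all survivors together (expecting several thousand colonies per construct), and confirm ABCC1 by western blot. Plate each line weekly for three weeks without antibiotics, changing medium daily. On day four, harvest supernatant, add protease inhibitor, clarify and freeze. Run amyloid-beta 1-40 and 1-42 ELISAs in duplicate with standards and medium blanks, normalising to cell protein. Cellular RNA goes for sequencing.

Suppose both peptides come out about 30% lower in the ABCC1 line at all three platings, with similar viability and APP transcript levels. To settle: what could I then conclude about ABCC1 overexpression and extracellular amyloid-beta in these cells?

I could conclude that ABCC1 overexpression lowers extracellular amyloid-beta 1-40 and 1-42 by about 30% in these APP-overexpressing cells under these culture conditions.

The comparison isolates ABCC1 well, because both lines share the same parent, nucleofection, transposase and selection. Sleeping Beauty integrates almost at random, so could an insertion into an APP-processing gene explain the drop? That would be a real possibility with a single clone. With several thousand founders per pool, each contributes a tiny share, and a rare clone would need a large growth advantage to take over within weeks. The empty-vector pool also carries its own insertions, so these effects should average out.

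Normalising to protein accounts for cell mass, while similar viability and APP transcript levels argue against cell death or reduced APP transcription. Agreement across three platings shows that the difference is stable in these pools.

The ELISAs measure net accumulation since the last medium change, so the mechanism could involve production, release or clearance. I'll use the RNA sequencing to look for leads.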